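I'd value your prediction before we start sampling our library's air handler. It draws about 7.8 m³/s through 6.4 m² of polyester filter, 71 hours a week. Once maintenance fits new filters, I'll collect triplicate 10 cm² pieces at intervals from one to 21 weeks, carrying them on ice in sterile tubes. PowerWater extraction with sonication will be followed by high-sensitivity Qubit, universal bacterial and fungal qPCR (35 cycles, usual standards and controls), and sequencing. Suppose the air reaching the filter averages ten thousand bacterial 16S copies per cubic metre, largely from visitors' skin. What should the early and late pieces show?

Start with the air that each piece sees. A flow of 7.8 m³/s over 6.4 m² is about 1.2 m/s, so 10 cm² passes roughly 310 m³ in a 71-hour week. At your assumed concentration, that delivers about 3 million 16S copies by week 1 and 65 million by week 21.

Could DNA from the new polyester, handling or reagents be mistaken for that signal? It would have to rival the first week's deposit. Even if capture and extraction together recovered only 10%, you would have around 300,000 copies, whereas clean material and reagents might contribute roughly hundreds to thousands. That background also doesn't grow with time in service. With ordinary gloved handling, it is too small to alter the trend or the dominant taxa.

The early pieces should therefore already be clearly positive by bacterial qPCR, well within 35 cycles, although Qubit readings may be near the detection limit because a week supplies only a few nanograms of bacterial DNA. Fungal DNA should accumulate too, at a rate that depends on season and outdoor air and can't be calculated from your bacterial figure.

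Expect roughly 10⁵ to 10⁶ recovered 16S copies per piece at week 1 and around twenty times as many at week 21, if retention and recovery stay similar, with skin genera such as Cutibacterium, Staphylococcus and Corynebacterium prominent throughout.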